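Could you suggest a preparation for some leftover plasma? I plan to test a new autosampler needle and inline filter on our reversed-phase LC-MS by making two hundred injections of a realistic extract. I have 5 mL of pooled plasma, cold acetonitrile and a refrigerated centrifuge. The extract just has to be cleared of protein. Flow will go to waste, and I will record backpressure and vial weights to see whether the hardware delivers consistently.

Use ordinary acetonitrile precipitation. If you were starting untargeted reversed-phase profiling, you would first bring the plasma to 1% formic acid, because solvent alone gives weaker, more variable metabolite signals. Your readouts are pressure and weight, though, and your only requirement is protein removal. The acid's signal benefit does not come from clearing protein any better.

Add four volumes of cold acetonitrile to the plasma, vortex and chill for 30 minutes. Spin at 16,000 × g for 15 minutes at 4 °C, pool the supernatants and fill your vials.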